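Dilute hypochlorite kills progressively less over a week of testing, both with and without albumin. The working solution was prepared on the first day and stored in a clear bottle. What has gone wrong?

The working solution has almost certainly lost available chlorine. Dilute hypochlorite decays during storage, faster in light and warmth, which explains the decline both with and without albumin.

Prepare it fresh each test day in deionised water, from stock kept cool in a tightly closed, opaque bottle. Stock also decays, so measure available chlorine by iodometric titration or a DPD kit after dilution, and record the pH.

To confirm, compare the old solution with a fresh one against the same inoculum. If fresh solution also underperforms, replace the stock, then start a new culture from the freezer. Repeat the tests run after the first day, because their true concentrations are unknown.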